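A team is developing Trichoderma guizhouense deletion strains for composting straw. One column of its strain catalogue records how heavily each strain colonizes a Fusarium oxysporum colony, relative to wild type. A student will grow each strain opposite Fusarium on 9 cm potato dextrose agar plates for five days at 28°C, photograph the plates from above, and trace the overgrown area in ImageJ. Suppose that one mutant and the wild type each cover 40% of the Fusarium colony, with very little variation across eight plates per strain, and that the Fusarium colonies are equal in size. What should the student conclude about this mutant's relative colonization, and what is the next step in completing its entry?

The traced areas give a mutant to wild-type ratio of 40/40, or 1.0. Equal Fusarium colonies remove any difference in the denominator, and eight closely agreeing plates make chance an unlikely explanation. Coverage is also well short of 100%, so the strains have not been made to look alike by running out of colony to cover.

The catalogue, however, asks how heavily the colony is colonized, which depends on both the area reached and the amount of Trichoderma within it. For a Fusarium colony of about 20 square centimetres, the traced region is 8 square centimetres. Its boundary is set by how far the leading hyphae have advanced, and says little about the growth behind them.

The possible size of that hidden quantity matters. Hyphae are a few micrometres wide, so a layer only tens of micrometres thick can already look overgrown, while the aerial mat and the underlying agar offer millimetres of depth. An overhead outline therefore saturates long before biomass does. A sparse surface web and a dense, penetrating mycelium could differ severalfold and yield the same tracing. A deletion could plausibly alter branching, aerial growth or penetration without slowing the front, and further photographs would not resolve that.

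Colour is a poor substitute because it largely reflects sporulation and pigment, and weighing cannot separate the two fungi. Species-specific DNA quantification can separate them and includes buried hyphae. Sampling the whole Fusarium colony captures both extent and density in one measurement.

The mutant matches wild type in area covered, but its relative colonization remains undetermined. Unequal density is a real risk, though not a demonstrated difference. Before completing the entry, excise the whole Fusarium colony with its underlying agar from each day-five plate, measure Trichoderma DNA per colony by species-specific qPCR, and record the mutant to wild-type ratio.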